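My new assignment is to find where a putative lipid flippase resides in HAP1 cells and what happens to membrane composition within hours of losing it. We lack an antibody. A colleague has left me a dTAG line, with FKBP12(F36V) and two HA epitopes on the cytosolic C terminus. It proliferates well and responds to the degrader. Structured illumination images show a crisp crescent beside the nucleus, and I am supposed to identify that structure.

These images tell me where the fusion collects, which may differ from where the flippase works. The FKBP domain adds about 12 kDa, and a degron can leave most of a multipass protein partway along the secretory route, even at a terminus that tolerates small tags. Good growth might require only a trickle reaching the destination. Sharper images or additional clones would just show me the same fusion again. Evidence for this problem is narrow, and size is not its proven cause, so I need to test it here.

Above all, I need a second knock-in carrying only the two HA epitopes. I will keep the parental cells, guide, homology arms, linker and untranslated region the same. That line will supply my organelle assignment, from marker co-staining across the cell cycle.

Next I will image the untreated dTAG line beside it, including ER and Golgi markers. Per cell, I will calculate background-subtracted signal in each marker mask divided by total signal, then ask whether the lines differ more than their clones do. Long exposures may uncover a faint delivered pool. I will also run both on one blot, allowing for tag mass, to look for altered proportions of full-length and shorter forms.

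If they disagree, I will provisionally believe the HA-only line. I will check it with another tag position or mass spectrometry of fractionated untagged cells, particularly if it also marks the Golgi or ER.

A misplaced fusion can still serve for depletion, provided the cells behave normally untreated, degradation is efficient and a degron-free copy rescues. I will confirm the phenotype by independent knockdown. If those checks fail, I will move the degron or switch systems.

Lastly, the lipid analysis must include untreated dTAG cells and degrader-treated parental cells, because composition could be abnormal before I deplete anything.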